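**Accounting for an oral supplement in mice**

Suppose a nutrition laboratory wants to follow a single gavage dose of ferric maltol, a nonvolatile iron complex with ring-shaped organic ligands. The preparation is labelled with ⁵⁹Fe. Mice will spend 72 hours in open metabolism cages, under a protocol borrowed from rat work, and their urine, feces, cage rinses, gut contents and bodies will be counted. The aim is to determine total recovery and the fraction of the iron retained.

Balance data arise from counting every collected fraction and dividing its activity by the activity administered. The sum represents the whole dose when the collections cover every place the radioactive atom can go.

With carbon-14, those places include the air. Mice can exhale several percent of a nonvolatile, ring-labelled compound's dose as CO₂ when rats exhale almost none, as is known for dithiobisbenzanilide in B6C3F1/N mice. Copying a rat protocol without air collection then understates recovery.

Here the radioactive atom is iron, which forms no volatile product in the body. Even if a mouse oxidized the ligand completely, the resulting CO₂ would carry no label. The ⁵⁹Fe stays in the animal or leaves in material that the cage collects.

Use the open cages as planned. Count the samples in a gamma counter against a dose standard, with the usual allowance for decay and geometry. Report the sum of all fractions as recovery, and body activity without gut contents, divided by the dose, as iron retention.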